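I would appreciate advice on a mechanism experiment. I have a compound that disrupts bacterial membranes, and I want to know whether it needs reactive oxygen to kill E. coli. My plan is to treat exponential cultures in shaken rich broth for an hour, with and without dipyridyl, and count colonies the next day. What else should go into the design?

The most valuable addition is a comparison without oxygen, because dipyridyl may not suppress radicals at all. With membrane-active SM10, it leaves roughly 10 to 50 times fewer survivors in at least one aerobic E. coli strain and raises the radical probe signal. Alone, it does neither. Experience differs among labs and compounds, so check yours as follows.

1. Give solvent-treated and compound-treated cells 0, 250 or 500 µM dipyridyl. Measure counts and the hydroxyl radical probe HPF in three independent cultures, with dye-free controls.
2. Set dipyridyl aside if it adds to killing or fails to reduce the signal. Otherwise, rescue points to a possible radical role. Unchanged survival is interpretable only if the signal returns to baseline.
3. Regardless, measure killing and HPF signal aerobically and anaerobically without chelator. Use anaerobic starters, argon-purged broth in sealed vials and an obligate aerobe as a no-growth control.

Better anaerobic survival falls short of proof, since metabolism shifts as well. If the aerobe cannot grow and killing continues with little signal, conclude that your compound can kill without reactive oxygen, whatever that adds in air.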